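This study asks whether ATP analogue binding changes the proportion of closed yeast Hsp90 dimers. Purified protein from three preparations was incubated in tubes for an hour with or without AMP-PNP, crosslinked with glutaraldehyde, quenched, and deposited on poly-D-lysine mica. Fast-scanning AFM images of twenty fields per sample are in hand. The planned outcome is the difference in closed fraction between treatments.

Rejecting these images because of the polylysine would discard usable data. That coating is a concern when a protein must respond while attached, because tight adhesion may hinder motion or the positive charge may capture nucleotide. Here the dimers met their ligand in solution and were crosslinked before touching mica. The surface only has to hold finished shapes still, so ordinary endpoint scoring will proceed.

1. We will flatten all images identically and conceal the treatment labels.
2. We will include every isolated particle of dimer size, whatever its shape, and classify it as open, closed or unscorable using criteria set beforehand.
3. For each sample, we will calculate closed fraction = closed / (open + closed) and report the unscorable share separately.
4. We will subtract the untreated fraction from the treated fraction within each preparation, then report the mean difference and its confidence interval, using preparations as replicates.

The conclusion will describe the populations captured by crosslinking after one hour. It will make no claim about closing speed.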